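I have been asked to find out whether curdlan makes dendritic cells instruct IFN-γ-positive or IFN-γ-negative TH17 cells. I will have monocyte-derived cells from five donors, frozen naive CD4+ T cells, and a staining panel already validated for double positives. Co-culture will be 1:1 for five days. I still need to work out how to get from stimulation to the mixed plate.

Spillover could fake co-producers, but the validated panel deals with that. My open choice amounts to deciding when a listener joins a message that is still unfolding. Cells that join too soon can act on the beginning and never be corrected by the end.

For dectin-1, the end includes active TGF-β, which holds IFN-γ down. The integrin that releases it does not even appear until about 8 h. That is probably why mixing within a few hours favours co-producers. If I simply did everything in one afternoon, I would credit curdlan with the effects of my own haste.

So priming time could hand me either answer, and I must vary it. Each donor gets 3 h, 48 h and unstimulated arms, with T cells thawed to suit. I will measure active TGF-β with reporter cells at mixing. Before attributing any co-production to curdlan, I will also see whether 20 ng/ml active TGF-β1 pulls the 3 h arm down towards the roughly 20% expected at 48 h.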